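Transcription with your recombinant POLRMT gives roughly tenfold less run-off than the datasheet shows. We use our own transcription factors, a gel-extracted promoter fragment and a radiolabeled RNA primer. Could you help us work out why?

The likeliest cause is the labeled primer. POLRMT starts efficiently from ATP at a promoter, so much of your run-off may be unprimed and therefore invisible. To check, run your usual reaction beside one without primer, using alpha-32P UTP, 10 µM cold UTP and 100 to 400 µM of the other NTPs. If the run-off is strong, look at the primer's sequence. For human LSP or HSP1, use 5′-32P-labeled AAA, matching +1 to +3. At LSP, AA slips or forms a dead-end trimer, and AAG (+2 to +4) primes poorly. You can also keep body labeling, or use gamma-32P ATP for an end label.

If the body-labeled run-off is also weak, check these in order:

- The factor ratios may be off, since both too little and too much TFAM reduce transcription. With 5 nM template and 20 nM POLRMT, try 10 to 200 nM TFAM and 20 to 60 nM TFB2M.
- Gel extraction may have left inhibitors or UV damage. Compare a column-purified PCR product, keeping at least 50 bp upstream of the start site for TFAM binding at LSP, or about 115 bp at HSP1.
- Your protein stocks may be adding too much salt. Aim for less than about 80 mM in total, with 10 mM magnesium chloride and fresh DTT, and incubate for 30 minutes at 32 °C.

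If none of this helps, test POLRMT alone on an annealed RNA/DNA scaffold, which needs no factors. Good extension points to your factors or promoter. If extension is poor, please send us the gel, lot number and storage history so we can investigate the enzyme.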